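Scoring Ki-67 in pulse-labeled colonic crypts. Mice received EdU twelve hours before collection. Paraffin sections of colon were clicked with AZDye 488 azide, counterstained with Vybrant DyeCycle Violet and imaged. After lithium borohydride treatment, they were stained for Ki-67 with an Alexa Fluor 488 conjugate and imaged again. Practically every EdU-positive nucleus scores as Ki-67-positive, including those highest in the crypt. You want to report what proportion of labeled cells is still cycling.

Likely cause: The second image still contains EdU. Borohydride bleaches Alexa Fluor 488 on antibodies, but clicked AZDye 488 stays bright even after repeated treatment. Labeled nuclei therefore pass the Ki-67 threshold whether or not they contain the protein.

Existing data: Unless a control shows that the EdU signal was removed, the overlap establishes neither cycling nor exit. Staining in EdU-negative nuclei shows only that the antibody works.

Remedy:

1. Restain Ki-67 in a well-separated channel, such as far red, preferably on an adjacent section. Once a section is clicked, keep green for EdU alone. This is the essential correction.
2. If Ki-67 must be green, start with an unclicked section. Image the antibody, bleach with 1 mg/mL lithium borohydride for 15 minutes, and confirm that the signal is gone before clicking. The bleach does not noticeably impair the reaction.
3. Click for 30 minutes in PBS with 0.2 µM picolyl azide dye, 0.8 mM copper sulfate and 1 mg/mL ascorbic acid. Using 2–10 µM azide raises background.
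4. Align the rounds on DyeCycle Violet, which also persists. Neither it nor EdU needs reapplying.
5. After every bleach, image at the next round's settings before adding antibody. With matched settings, the residual fraction is (post-bleach intensity − background) / (pre-bleach intensity − background).
6. Take a neighboring section through the procedure without the later antibody. The share of its EdU-positive nuclei that pass your Ki-67 threshold estimates the false-positive rate.

Scope: The evidence for persistence is qualitative and comes from mouse paraffin sections, with no established mechanism or residual fraction. Use step 5 to test any other azide dye, preparation or bleach. Markers imaged before the click, or in distant channels, remain usable.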